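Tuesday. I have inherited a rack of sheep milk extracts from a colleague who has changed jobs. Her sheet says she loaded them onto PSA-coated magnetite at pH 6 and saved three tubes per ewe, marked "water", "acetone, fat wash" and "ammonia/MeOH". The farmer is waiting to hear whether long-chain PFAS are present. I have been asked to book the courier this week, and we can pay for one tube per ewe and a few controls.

My first instinct is to box up the ammonia tubes, since that is where a cartridge would deliver PFAS. But this coating lets go in plain acetone within about half a minute. Her "fat wash" was probably the real elution, and sending the last tubes could falsely reassure the farmer. I will send the acetone in polypropylene, checking that no cap contains PTFE. I have little direct evidence for her exact sequence, so I will first have every fraction of a spiked control measured, with labelled standards added afterwards. Nothing gets thrown away meanwhile.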